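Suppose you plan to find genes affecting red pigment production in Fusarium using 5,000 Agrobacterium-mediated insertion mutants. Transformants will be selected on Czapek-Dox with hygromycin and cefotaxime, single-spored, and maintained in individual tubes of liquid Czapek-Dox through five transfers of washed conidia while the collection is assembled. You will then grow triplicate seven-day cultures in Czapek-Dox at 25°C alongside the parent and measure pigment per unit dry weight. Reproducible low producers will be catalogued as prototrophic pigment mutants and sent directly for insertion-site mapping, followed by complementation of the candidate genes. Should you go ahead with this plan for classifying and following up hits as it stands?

The classification would mislead if pale strains were really nutritional mutants, making little pigment because they lacked an amino acid, base or vitamin. However, Czapek-Dox is a minimal medium, with sucrose as the carbon source and nitrate as the nitrogen source, so a true auxotroph should fail at selection. Spore reserves or feeding by neighbouring cells might sustain one briefly, but not through single-sporing and five transfers of washed conidia in separate tubes. Every strain reaching the assay has therefore already demonstrated prototrophy, and a separate test would repeat that work.

A leaky or slow-growing mutant could survive this history and look pale simply because there is less mycelium. Expressing pigment per unit dry weight removes that effect, and the weights themselves will expose severe growth defects. Some insertions may lower pigment indirectly, through nitrogen use, culture pH or developmental timing. Those still identify genes affecting pigment production, which is the stated aim, and the catalogue makes no claim that they encode biosynthetic enzymes.

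The most plausible route to a wrong gene is a stable pale phenotype unrelated to the mapped insertion. Transformation can introduce second insertions or rearrangements, and Fusarium can produce spontaneous pigment variants during serial transfer. Among 5,000 lines, some such cases are likely, and triplicate cultures would reproduce them faithfully. But mapping only nominates a candidate. An unrelated lesion would not be rescued by a wild-type copy of that candidate, so the planned complementation catches the error before a gene is assigned. Since Agrobacterium-mediated transformation commonly gives single insertions, mapping directly is a reasonable use of effort, even with some dead ends.

There is little risk of cataloguing auxotrophs as pigment mutants, and false gene assignments are already tested for. The plan should go ahead as it stands.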